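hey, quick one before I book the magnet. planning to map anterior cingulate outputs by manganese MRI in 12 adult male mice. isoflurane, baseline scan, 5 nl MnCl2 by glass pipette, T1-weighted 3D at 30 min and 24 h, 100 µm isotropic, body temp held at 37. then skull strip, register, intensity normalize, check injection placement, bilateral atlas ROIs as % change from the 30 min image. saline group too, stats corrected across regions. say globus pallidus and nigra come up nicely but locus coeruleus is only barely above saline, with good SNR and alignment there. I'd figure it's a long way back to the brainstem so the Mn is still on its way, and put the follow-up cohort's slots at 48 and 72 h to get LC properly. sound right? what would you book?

Let's walk the manganese from the pipette to the brainstem. It enters cingulate neurons and rides fast axonal transport at roughly a few millimetres per hour. The route to locus coeruleus is roughly 7 to 10 mm, so we would expect first arrival within hours. Nigra is already most of the way there and has enhanced nicely, which argues against poor uptake or a general transport problem. Slow accumulation remains possible, but distance alone is a weak explanation at 24 h.

Next, manganese does not simply stay where it arrives. It leaves terminals, enters other neurons, travels onward and gradually clears, while the injection site keeps supplying a declining amount. A weak 24 h signal could therefore reflect a small input or one already past its peak. By 48 to 72 h, more would have crossed synapses or spread nonspecifically, so even a brighter LC would be harder to call a direct cingulate output.

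Then we turn that manganese into a number. LC is only a few voxels wide, and much of its cortical input lands on dendrites outside the compact nucleus. An atlas ROI can miss those terminals, and averaging both sides dilutes a mainly ipsilateral projection. Good SNR and alignment fix neither problem. Using the 30 min image as reference is unlikely to hide much this far from the injection, and normalization should not selectively erase LC, provided its reference excludes enhanced tissue.

I wouldn't book 48 and 72 h, because they risk buying indirect spread while missing the informative window. I'm fairly confident that transit time isn't the limitation, though less sure whether sparse input, dilution or washout is. I'd book 30 min, about 6 to 8 h, and 24 h, and analyse each side separately with a predefined ROI that includes the zone around LC. Try that analysis on the first cohort before paying for more slots. If both times stay weak, we report little detectable accumulation, without claiming the projection is absent.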